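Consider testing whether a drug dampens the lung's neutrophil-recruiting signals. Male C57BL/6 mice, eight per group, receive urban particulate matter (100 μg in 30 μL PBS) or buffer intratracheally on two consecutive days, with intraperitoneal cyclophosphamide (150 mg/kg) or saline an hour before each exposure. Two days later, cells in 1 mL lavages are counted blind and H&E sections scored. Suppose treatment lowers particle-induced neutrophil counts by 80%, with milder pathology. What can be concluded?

Let's follow a neutrophil that is supposed to reach the airspace. It must be made in the marrow, enter the blood, sense the lung's signals and cross into the alveoli. Our lavage count depends on every one of those steps.

Within the first hours, the liver activates cyclophosphamide, and its metabolites cross-link DNA in dividing marrow precursors. Mature neutrophils are relatively spared, so some can answer the first particle exposure. But they circulate for only hours, and the inflammation draws down the marrow reserve. The next day, we give another dose, bringing the total to 300 mg/kg and further shutting off replacement. By lavage, about three days after the first dose, the early recruits are being cleared and few new cells are available.

Is that large enough to explain an 80% fall? It is, since this is close to the regimen routinely used to make mice neutropenic, with blood counts becoming very low around days three to four. The lung could be producing normal or even increased chemokine levels and still recruit very few cells. Milder histology doesn't settle the question, because infiltrating neutrophils and the damage they cause contribute to that score. Nor do the buffer-exposed controls, which have almost no airway neutrophils to lose.

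We can conclude that cyclophosphamide reduces neutrophil accumulation and the associated pathology, most likely by depleting the supply. We cannot conclude that it dampens recruiting signals. To test that, we should take blood and marrow counts and measure CXCL1, CXCL2 and CXCL5 in lavage or lung within several hours of exposure, before depletion develops. An antibody-depleted group would show what neutrophil loss alone does, and transferring labelled neutrophils from untreated donors would test whether the treated lung can still attract them.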